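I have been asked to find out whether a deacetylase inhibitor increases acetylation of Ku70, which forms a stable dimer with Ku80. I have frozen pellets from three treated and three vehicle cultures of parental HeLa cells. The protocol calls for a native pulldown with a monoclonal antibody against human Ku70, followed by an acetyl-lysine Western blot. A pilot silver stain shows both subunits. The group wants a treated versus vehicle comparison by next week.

An acetyl-lysine blot reports on the form of the protein that the cells actually made. If that form carries a terminal tag, its acetylation can be suppressed even while the complex assembles normally. With a Ku70 fusion, I would therefore want to switch to untagged Ku70 and recover it through tagged Ku80.

These are parental cells, though, and the antibody binds Ku70 itself, after lysis. There was no tag to interfere while the protein was being acetylated. The direct pulldown is right, and I will run it as written.

1. I will lyse all six pellets in the same cold, mild buffer, with protease and deacetylase inhibitors in every tube so that acetyl groups survive handling.
2. I will match total protein, save some input, and incubate each lysate with the same amount of Ku70 antibody and beads. An isotype control will show what sticks nonspecifically.
3. I will wash all samples identically, elute, and divide each eluate between a silver stain and blots.
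4. I will run the gels far enough to separate Ku70 from Ku80 and the antibody heavy chain, then locate its band with anti-Ku70.
5. I will probe with two independent acetyl-lysine antibodies if we have them, since they recognize different sites, and keep all exposures below saturation.
6. For each lane, I will subtract background and divide the acetyl signal by the total Ku70 signal. I will then divide each treated value by its matching vehicle value.

The normalization matters most here, because recovering more Ku70 would darken the acetyl band without any change per molecule. If the ratio rises consistently across the cultures, I will report increased acetylation. If it stays flat, I will report that these antibodies detect no change.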